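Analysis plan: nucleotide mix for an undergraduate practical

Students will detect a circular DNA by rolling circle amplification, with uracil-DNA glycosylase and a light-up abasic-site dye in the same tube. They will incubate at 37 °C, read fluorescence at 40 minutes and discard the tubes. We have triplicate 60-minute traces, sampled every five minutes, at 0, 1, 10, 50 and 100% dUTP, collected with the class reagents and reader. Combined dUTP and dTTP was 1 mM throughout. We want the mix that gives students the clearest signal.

A short pilot misleads in this chemistry when it is used to choose conditions for a run of several hours. High dUTP fractions lead for roughly 100 minutes, while fractions below about 2% become brighter on extended incubation. Here the tubes are read at 40 minutes, a time the existing traces already cover. Any later crossing has no bearing on the class, so we will simply choose the brightest mix from the pilot.

1. We will inspect each trace for bubbles, failed amplification and detector saturation. Any excluded tube will be recorded with its reason before the mixes are compared.

2. We will extract the 40-minute reading from every remaining trace, since this is the measurement that students will make.

3. We will subtract the mean 40-minute reading of the dUTP-free tubes. This removes fluorescence that does not depend on uracil incorporation.

4. We will calculate the mean and standard deviation of the corrected signal for each fraction, plot the individual replicates, and rank the means. We expect 50 or 100% to come first, because abundant uracil supplies labeling sites quickly.

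5. We will adopt the fraction with the highest mean. If the top two differ by no more than their replicate scatter, either is acceptable, and we will use the one that is simpler to prepare.

6. We will make the class batch and check it in triplicate at 40 minutes, alongside tubes lacking the circle. The batch will be accepted if every positive tube is clearly separated from every negative tube and lies within the reader's range.

7. We will record the chosen fraction, reader settings and incubation time in the instructors' notes. The comparison will be repeated if the template, enzymes, dye or nucleotide concentration changes.

The data in hand are sufficient for the choice, and neither an overnight run nor a finer series of low fractions is needed.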